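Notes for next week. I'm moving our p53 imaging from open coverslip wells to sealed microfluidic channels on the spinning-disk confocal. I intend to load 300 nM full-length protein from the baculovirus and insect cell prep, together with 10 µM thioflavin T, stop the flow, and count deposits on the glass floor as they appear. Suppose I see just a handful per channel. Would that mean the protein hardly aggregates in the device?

Most people would first turn up the laser or lengthen the exposure, and that is my instinct too. But I'd still be watching protein that assembled in 10 µM ThT, a dose that lowers detected aggregation for this p53. New hardware leaves that mixture unchanged. The dye may impede growth or may mask what grows, and a brighter picture wouldn't tell me which. So a handful of deposits wouldn't show that the protein hardly aggregates.

What I need to change is the loading solution. At 1 µM, ThT reveals single aggregates at my protein concentration without significantly disturbing their formation.

If I want to interpret a sparse 10 µM channel, I can run it beside solvent-matched channels with 1 µM and no dye. I'd image the dyed pair at the end, flush all three identically, restain at 1 µM and reimage straight away. Provided the undyed channel now shows clear deposits, a lasting shortfall would suggest inhibition, whereas an initially weak channel catching up would suggest masking.

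I'll load the counting runs with 1 µM ThT.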